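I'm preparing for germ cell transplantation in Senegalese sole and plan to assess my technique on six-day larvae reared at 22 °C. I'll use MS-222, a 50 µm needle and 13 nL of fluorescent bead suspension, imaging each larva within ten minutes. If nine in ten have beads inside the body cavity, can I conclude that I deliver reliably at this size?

Best answer: Such young recipients would ordinarily raise a question, since living grafts may depend on a short spell of readiness in the host organ. Sole germ cells colonise much better at the onset of metamorphosis, around day 10, than on day 6, possibly for that reason.

But that limitation requires cells that have to establish themselves in the gonad. Your beads are inert, and you are only checking where the needle put them, so gonadal readiness never enters into it. Use the six-day larvae as planned. Nine in ten would show reliable delivery at that size.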